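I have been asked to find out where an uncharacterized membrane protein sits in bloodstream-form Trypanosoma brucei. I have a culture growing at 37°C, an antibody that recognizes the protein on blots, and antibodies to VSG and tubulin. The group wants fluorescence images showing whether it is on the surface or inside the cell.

My instinct is to fix straight from the incubator, but this protein could lie beneath the VSG coat. Formaldehyde at 37°C can abolish staining of such proteins, apparently by cross-linking mobile VSG over them. Triton removes lipid, so it would leave that barrier standing. VSG and permeabilized tubulin would still stain, and I would wrongly blame my antibody.

Above all, then, my cells must be cold before they meet fixative. I will dilute them with five volumes of ice-cold PBS, pH 7.5, containing 10 mM glucose and 40 mM sucrose, pellet at 4°C, and wash cold. After resuspending them, I will add an equal volume of ice-cold 6% paraformaldehyde and hold at 0°C for 10 minutes. Once they are washed, blocking and staining can happen at room temperature.

The effect is known from images of only two proteins, so I will compare 0°C and 37°C fixation, each with and without 0.1% Triton, at identical imaging settings. Signal needing cold but no detergent would suggest a shielded external epitope, which I would confirm by non-penetrating labelling.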